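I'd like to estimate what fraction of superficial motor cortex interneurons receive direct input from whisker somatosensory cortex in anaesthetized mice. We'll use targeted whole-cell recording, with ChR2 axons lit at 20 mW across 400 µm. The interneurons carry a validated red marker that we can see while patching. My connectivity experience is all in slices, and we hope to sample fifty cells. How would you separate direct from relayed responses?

The usual concern would be patching the wrong cell type, but your visible marker takes care of that.

The less obvious difficulty is that your expectations were formed in another preparation. An established test bundles together assumptions about drug access and about what keeps working under blockade, and either can change when the tissue and stimulus do.

You would naturally reach for micromolar tetrodotoxin (TTX) to stop release, then 4-aminopyridine (4-AP) to restore the direct component. On an intact brain, so little TTX might leave deeper neurons relaying excitation, pushing your estimated fraction upward. You would also be adding a convulsant to recover something that, as it turns out, isn't lost.

With illumination like yours in vivo, 1 mM topical TTX alone abolishes indirect excitatory potentials while monosynaptic ones remain. Why slices need the extra drug is an open question.

Start with 2 ms pulses, singly and in short trains, and note each response's amplitude and onset. Apply the TTX, wait until depolarizing current cannot make the cell fire, and run the stimuli again. Call persistent responses connected, and describe the others as having no detectable direct input, since weak contacts could be missed.

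After about 15 interneurons, compare the two groups' pre-drug onsets. A dividing line near 5 ms works for some motor cortex inputs, but this pathway tends to be faster and may need an earlier one, so let your own cells set it. Substantial overlap means continuing with TTX. With good separation, you can assign the remaining cells from latency alone, keeping the same power and spot size.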